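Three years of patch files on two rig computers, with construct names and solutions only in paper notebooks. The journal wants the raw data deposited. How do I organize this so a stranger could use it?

Build one spreadsheet with a row per recording, linking each file to its notebook details. Start with the recordings behind the paper, which is usually all the journal requires.

1. Copy both computers and keep an untouched backup. Separate files by rig, since names may collide.
2. Work backward from each figure to list its recordings, including those in averages and those excluded.
3. Extract timestamps, protocols and sampling rates from the headers by script, using pyABF for Axon files, for example.
4. Scan the relevant notebook pages and match them by date. Add cell ID, construct, configuration, solution IDs, drug concentrations and timing, temperature, figure panel and exclusion reason. Mark unknowns as unknown.
5. Define constructs and solutions once in separate sheets, and save everything as CSV.
6. Write a README covering columns, units, sign conventions, filtering, and leak and junction potential corrections.
7. Deposit the originals under their existing names, with open-format exports and analysis code, in Zenodo or Dryad for a DOI. DANDI is a good choice if you convert to NWB.

Transcribe by recording day and fill down, since most details repeat. Before uploading, ask a colleague to rebuild one panel from the folder alone, and add whatever they had to ask you.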